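Can a cell carry a receptor variant and still fail the test for it? The antibody MEM154 recognises the V form of the receptor CD16A on donors' immune cells. Engineered cells carrying V can stain so faintly that they are labelled as the other form, probably because they display far less receptor.

The general point is that a test established on strong responders can turn "less" into "none".

**Exercise**

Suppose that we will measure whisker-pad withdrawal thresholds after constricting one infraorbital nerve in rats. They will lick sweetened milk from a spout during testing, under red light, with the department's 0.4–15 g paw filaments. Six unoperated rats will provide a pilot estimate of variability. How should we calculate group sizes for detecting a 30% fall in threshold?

**Solution**

Don't calculate yet. The paw corresponds to the donor cells, the filaments to the antibody, and the feeding rat's face possibly to the faintly staining line. If most pilot rats never withdraw, all receive 15 g. The variance then looks tiny and the calculated groups are too small, while a fall from 28 to 20 g would be invisible at any sample size.

The cell line needs another method, sequencing, but here the stimulus can simply be increased. Chin thresholds in rats trained to rear and eat from the fingers average about 16–32 g, calling for filaments up to 40 g. Whisker pads during licking may differ, so check: extend the pilot with 26, 33 and 40 g, collect three baselines, and estimate variance only once readings fall inside the range.

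Then size the study for each side's change from baseline against shams. In chin testing, the uninjured side's threshold can rise after surgery, so a left-right difference can falsely suggest hypersensitivity.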